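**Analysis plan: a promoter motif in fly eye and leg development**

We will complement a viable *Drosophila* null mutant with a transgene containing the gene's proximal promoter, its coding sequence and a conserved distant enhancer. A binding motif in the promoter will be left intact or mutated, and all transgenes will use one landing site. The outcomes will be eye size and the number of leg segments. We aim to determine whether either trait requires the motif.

The primary comparison will cross motif state with enhancer length. We will introduce four constructs into the null background in one batch: the core with modest flanks and the core with several kilobases of flank, each with the motif intact or mutated. After confirming rescue by both intact constructs, we will estimate the mutation's effect at each length, separately for eyes and legs.

Rescue alone cannot validate the short fragment. In *Lotus* hairy roots, a trimmed *NIN* enhancer rescues, yet nodules seem to vanish when a promoter motif is mutated (a visual impression lacking total counts). A longer fragment supports nodules despite that mutation.

Is this design certain to reveal the true requirement? No. The length effect has not been established in flies, and even the long construct lacks native spacing.

Where the lengths agree, we will accept the short fragment and confirm any requirement at the native locus. Where a trait fails only with the short mutated construct, we will adopt the long fragment and will not call the motif essential for that trait.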